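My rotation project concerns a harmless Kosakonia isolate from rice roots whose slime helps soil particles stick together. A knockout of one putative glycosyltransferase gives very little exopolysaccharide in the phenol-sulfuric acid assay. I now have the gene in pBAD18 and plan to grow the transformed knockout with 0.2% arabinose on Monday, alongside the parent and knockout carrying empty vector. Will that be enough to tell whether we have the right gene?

Add cultures with no arabinose, in glucose-free medium, and judge rescue from them first. The uninduced plasmid may already make enough transferase, while 0.2% can push slime back down to knockout levels and make a correct gene look wrong.

Also transform the parent with your construct, and grow all four strains under both conditions. Collect them at the same growth phase and normalize sugar to cell density. If uninduced rescue holds across repeats, you have complementation. If induction leaves the construct-bearing parent slower or less productive than its empty-vector counterpart, a negative result at that dose settles nothing.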